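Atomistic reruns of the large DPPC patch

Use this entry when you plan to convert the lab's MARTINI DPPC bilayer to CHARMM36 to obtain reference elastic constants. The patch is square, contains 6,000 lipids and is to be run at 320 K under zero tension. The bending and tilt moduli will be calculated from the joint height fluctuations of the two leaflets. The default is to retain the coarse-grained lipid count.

1. Check the inherited size. Small boxes can run short of fitting points on conversion, because DPPC leaflets decouple at a wavevector qd about 25% lower in CHARMM36 than in MARTINI. Here, 6,000 lipids at 0.63 nm² each give a side L of about 43 nm. That supplies over a dozen distinct magnitudes below the atomistic cutoff of about 0.74 nm⁻¹, which is ample for three parameters.

2. Convert and equilibrate as usual. Discard the early frames, since they still reflect the coarse-grained starting structure.

3. Calculate C(q) = Re⟨h₊(q)h₋(q)*⟩ from the two leaflet surfaces. This measures the undulation they share.

4. Fit L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴] over q < 0.9qd. Let qd vary along with the bending modulus κ and tilt modulus κθ, so that all three describe the production force field.

5. Repeat the fit across time blocks and cutoffs. Long waves can be slow, and this routine test shows whether you have sampled enough.

The patch needs no enlargement, so proceed with the existing 6,000 lipids.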